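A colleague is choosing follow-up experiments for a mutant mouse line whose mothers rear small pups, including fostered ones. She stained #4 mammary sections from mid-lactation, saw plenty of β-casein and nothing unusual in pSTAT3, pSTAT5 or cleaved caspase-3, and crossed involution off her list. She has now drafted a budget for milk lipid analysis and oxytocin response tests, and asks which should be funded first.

Ranking those two experiments now could commit the budget to milk quality or ejection when the mothers are actually losing secretory tissue. Her slides show only that involution was not detected in #4. Thoracic #3 can regress severely in a dam whose #4 markers look normal, and the litter depends on the combined supply. Abundant β-casein does not demonstrate adequate delivery either.

Fund the missing examination first. In the next mutant and control dams, photograph every pair and log teat use and pup losses. Take #3 and #4 as separate, equally important specimens, keeping any shrunken glands. Repeat her four stains on both, measure alveolar abundance and nuclear density, and compare genotypes at each site using one value per dam.

If #3 shows alveolar loss with pSTAT3 and cell death up and pSTAT5 down, redirect the project toward that regression. Check whether pups abandoned those teats, and examine virgin and late-pregnant #3 glands for failed development. If both sites are normal, her proposed experiments become better bets, along with observing maternal care. This regional pattern is thinly documented, so only her own thoracic samples can show whether it applies.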